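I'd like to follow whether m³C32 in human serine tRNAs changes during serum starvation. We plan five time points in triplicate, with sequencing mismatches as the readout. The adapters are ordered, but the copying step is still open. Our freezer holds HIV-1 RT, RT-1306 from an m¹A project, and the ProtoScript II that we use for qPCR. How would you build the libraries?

Each of those tubes comes with a reputation acquired on some other job. It is easy to let such reputations make the choice, but how a catalyst treats an unusual substrate depends on that particular pairing, and the specialist for one may have no advantage on another.

You might naturally pick the error-prone enzyme or the m¹A specialist, and pass over the everyday M-MuLV derivative. That would probably leave you with fewer informative reads for detecting a modest change.

As it happens, ProtoScript II copies through m³C with plenty of mismatches, slightly more than either HIV enzyme, and terminates less often than HIV-1 RT. There is no known explanation, and other buffers or sequences could reorder them, but it is the place to start.

Add a synthetic m³C spike-in and ligate the 3′ adapter. Treat a portion with AlkB D135S for two hours at 25 °C as a demethylated control. Copy with ProtoScript II in its own buffer, with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C and 16 hours at 35 °C. Then ligate the second adapter to the cDNA, and follow the non-C fraction at position 32 as a relative measure of methylation.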